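A simulation model that wins on every rerun of a protein looks like the better model. That reading is premature. Reruns leave out the differences between proteins, which can outweigh those between models, so another protein may produce another winner.

Brain researchers face something similar when matching artificial network layers to regions that process sound. A match can recur in new listeners yet move under another metric, because the metrics weight features differently. Both results are steady only while one consequential decision stays fixed.

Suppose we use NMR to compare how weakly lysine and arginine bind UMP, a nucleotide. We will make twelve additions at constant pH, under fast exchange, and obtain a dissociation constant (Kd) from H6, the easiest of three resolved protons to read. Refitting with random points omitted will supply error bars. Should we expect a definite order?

Those refits are our reruns, and H6 is our single protein or metric. Expect error bars that are too narrow, around an order that another proton could reverse. The analogy cannot say whether it will, and why protons disagree is unsettled. What experience does show is that the wildest values often belong to signals that barely move or scarcely curve.

To get a defensible order, first inspect a fit for each proton. Then rank by one Kd fitted across all three, with their spread displayed and intervals from replicate titrations. Large, saturating shifts that contradict each other need separate reporting instead. Check that the order holds with each proton removed, and seek confirmation by another method if much rests on it, as pooling remains unproven for amino acids with nucleotides.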